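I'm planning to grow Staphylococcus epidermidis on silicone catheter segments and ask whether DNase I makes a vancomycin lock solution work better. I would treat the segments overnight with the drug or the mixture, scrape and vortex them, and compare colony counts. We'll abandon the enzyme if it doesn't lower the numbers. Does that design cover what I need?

Add untreated and enzyme-only segments, and check what you are plating. In plasma clots containing S. aureus and P. aeruginosa, DNase I raises S. aureus counts even with antibiotics, probably because one cluster becomes several colony-forming units. Your organism also clusters, so these cheap controls are worthwhile on silicone.

Count per whole segment, including cells from the lock solution and rinses after washing away the vancomycin. Don't subtract any enzyme-only increase, which could be growth.

Before interpreting an unchanged or higher count, split a washed suspension from a segment given no enzyme. Expose the halves to DNase I or buffer too briefly for growth, then view and plate them. If both are nearly free of clumps and count alike, accept your result as probably real. If clumps remain, disperse harder. If digestion shrinks them and adds colonies, start by trying gentle sonication on washed samples from all arms, making sure it doesn't kill dispersed cells.

Abandon the enzyme only if it still shows no advantage when clump sizes match.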